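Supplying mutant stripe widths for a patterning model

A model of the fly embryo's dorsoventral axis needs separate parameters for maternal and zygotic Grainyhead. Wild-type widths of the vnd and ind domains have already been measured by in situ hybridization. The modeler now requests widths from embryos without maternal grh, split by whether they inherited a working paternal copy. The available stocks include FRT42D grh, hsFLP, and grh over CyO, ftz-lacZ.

Most people would first make clones with the common 2R ovoD stock, then divide the embryos by lacZ staining. Both choices cause trouble.

Cause: That ovoD chromosome is lethal over grh alleles, so the required females are essentially absent even with matching FRT sites. An insertion in grh is the likely, but unmapped, explanation. In addition, ftz-lacZ can be undetectable without maternal grh. Embryos with a working paternal copy then enter the null group and distort both parameters.

Remedy:

1. Mate FRT42D ubi-GFP males with hsFLP; FRT42D grh/CyO virgins.
2. Induce clones in the larvae, starting with 37°C for one to two hours on each of two consecutive days. Avoid X-rays, which are suspected of disturbing patterning.
3. Select virgin daughters lacking CyO. Give one group wild-type mates and another heterozygous grh mates, all free of GFP.
4. Sort unfixed embryos by hand against fluorescent and nonfluorescent standards. Keep the GFP-negative ones, since any germline still heterozygous deposits GFP in every egg.
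5. Expect a low yield. From a pilot, calculate embryos to screen = target / (negative fraction × fraction at the right stage). Multiplex the probes.

Checks before fitting:

1. Verify that females never heat-shocked lay virtually no dark eggs.
2. Verify that half of the suitably staged clone embryos from balancer-carrying fathers show lacZ. A shortfall means that the unstained class may be up to twice the size of the true null class. Validate another marker or label these genotypes unknown.
3. Test deficiency fathers and a second maternal allele, because paternal tests cannot rule out linked maternal-effect mutations.
4. Stage embryos tightly and supply individual widths.

Embryos from wild-type fathers provide the measurements for maternal loss alone. Without a validated marker, give the modeler the other set as an expected equal mixture of two genotypes, and flag the zygotic parameter as uncertain.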